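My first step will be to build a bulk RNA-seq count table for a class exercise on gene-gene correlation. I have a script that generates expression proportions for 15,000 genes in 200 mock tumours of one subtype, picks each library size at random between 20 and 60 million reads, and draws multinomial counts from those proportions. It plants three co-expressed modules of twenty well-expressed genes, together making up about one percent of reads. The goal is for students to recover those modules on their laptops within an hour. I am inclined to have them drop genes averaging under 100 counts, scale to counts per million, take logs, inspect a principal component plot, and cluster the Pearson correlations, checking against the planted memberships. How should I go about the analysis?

Students will be correlating counts divided by library totals, so I first wonder whether that division could manufacture modules. Proportions must sum to one, and a large group rising forces everything else down. Here the planted genes hold about one percent of reads. Even doubling all three modules together would lower other proportions by only about one percent. That shared shift is small beside the counting noise of most genes, and tiny beside the doubling itself. Counts per million should therefore preserve the planted structure.

Could the threefold range of library sizes leave a false signal? Depth is chosen independently of expression, and multinomial counts have expectations proportional to depth, so scaling removes it from the mean. Logs can reintroduce depth dependence when counts are near zero. However, a gene averaging 100 counts still expects about 50 in the smallest library, giving roughly 14 percent sampling noise and negligible log bias. The planted genes share around 400,000 reads in an average library, or about 6,700 each. They easily pass the filter, with counting noise near one percent.

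Would chance correlations swamp them? With 200 tumours, unrelated genes have correlations scattered around zero with a standard deviation of about 0.07. Among roughly 112 million pairs, the extremes may reach about 0.4, but isolated pairs will not resemble twenty genes all correlated with one another. With one subtype, there is also no stated mixture of groups to create competing blocks.

Can laptops manage it within the hour? A full 15,000-gene correlation matrix takes 1.8 GB, and filtering can only shrink that. Clustering needs working copies, but this is feasible on a typical modern laptop, with computation taking minutes.

The analysis you outlined fits the simulation, and I am fairly confident that students will recover the modules. Have them filter, scale, take logs, inspect the principal components and cluster the Pearson correlations, then compare their clusters with the planted memberships.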